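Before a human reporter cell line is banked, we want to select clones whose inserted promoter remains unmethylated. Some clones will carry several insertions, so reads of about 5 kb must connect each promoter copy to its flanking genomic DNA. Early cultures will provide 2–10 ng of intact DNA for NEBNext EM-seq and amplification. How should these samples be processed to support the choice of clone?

1. Keep the fragments several kilobases long through ligation and TET2 oxidation, because only spanning reads identify individual insertions.
2. Elute the subsequent bead cleanup in 6.6 µL of elution buffer to leave room for formamide.
3. Add 13.4 µL of formamide and denature for 10 minutes at 80 °C. This is the key step. At these lengths and inputs, about 67% formamide at 80 °C delivers more library than the routine 20% at 85 °C, whose shortfall is easily attributed to small cultures.
4. Cool on ice immediately to discourage the strands from pairing again.
5. Assemble the 100 µL APOBEC reaction around the unpurified mixture. Dilution to about 13% formamide is sufficient for the enzyme to work.
6. Deaminate, purify, amplify long products and sequence. Discard duplicates, since copies of one molecule are not independent evidence.
7. Score promoter methylation separately for each insertion, because an average can hide a methylated copy. Treat uncovered insertions as unresolved, and bank clones whose copies are all well covered and unmethylated.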